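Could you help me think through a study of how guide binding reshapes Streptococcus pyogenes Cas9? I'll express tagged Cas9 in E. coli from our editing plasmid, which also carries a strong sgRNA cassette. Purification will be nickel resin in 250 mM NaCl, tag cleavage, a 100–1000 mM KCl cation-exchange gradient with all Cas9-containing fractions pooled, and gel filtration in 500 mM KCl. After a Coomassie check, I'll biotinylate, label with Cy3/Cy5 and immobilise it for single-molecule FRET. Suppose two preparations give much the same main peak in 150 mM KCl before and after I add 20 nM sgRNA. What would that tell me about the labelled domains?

FRET reports the separation and orientation of our dyes, so an unchanged peak means something only if we actually changed Cas9 from empty to loaded. Did we start empty? Our plasmid makes abundant sgRNA in the same cells, and Cas9 binds it very tightly. That complex can survive nickel purification and 500 mM KCl. Cation exchange might separate loaded from empty protein, but we pool all Cas9 fractions, and Coomassie does not reveal RNA. With a strong cassette, much or most of our protein is probably already loaded, and a second preparation would repeat the problem.

Alternatively, our dyes might miss a real movement, or the domains might stay still. Either would produce the same observation, so we cannot distinguish those possibilities yet.

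The likeliest reading is that we compared guide-bound Cas9 with guide-bound Cas9, which tells us nothing about whether loading moves these domains. Before labelling, we should check A260/A280, expecting roughly 0.6 for clean protein and above 1 for substantial loading, and run a protein-digested sample on a denaturing RNA gel. Cleavage of the encoded guide's target without added RNA would confirm preloading. Then we should express Cas9 without the cassette, verify that it is RNA-free and active with added guide, and repeat the FRET comparison.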